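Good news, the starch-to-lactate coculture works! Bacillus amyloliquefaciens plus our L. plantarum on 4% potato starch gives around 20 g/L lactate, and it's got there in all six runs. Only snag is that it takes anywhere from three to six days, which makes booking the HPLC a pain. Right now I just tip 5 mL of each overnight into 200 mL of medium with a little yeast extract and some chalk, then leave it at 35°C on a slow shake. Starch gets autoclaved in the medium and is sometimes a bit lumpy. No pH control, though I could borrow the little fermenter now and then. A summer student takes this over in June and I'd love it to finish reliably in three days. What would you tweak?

I'd standardise the inocula and give the Bacillus a head start. Starch breakdown is probably your bottleneck, since Bacillus needs oxygen and its amylase fades as the pH drops below about 5.

Start both overnights from fresh plates. Inoculate Bacillus at OD600 0.1 in a 1 L baffled flask, shake at 200 rpm for 8 hours, then add L. plantarum at 0.1 and slow the shaker. Weigh in 4 g of sterile chalk per flask and keep it suspended. To prevent lumps, slurry the starch cold and boil with stirring before autoclaving.

Before June, compare this with your current method in duplicate, checking pH and iodine staining daily. If starch lingers, add glucoamylase. If pH falls below 5, try the fermenter at 6. If runs still drag, L. plantarum may be taking sugar the Bacillus needs to grow and make amylase. Not every pairing suffers from this, so test a smaller L. plantarum inoculum alongside. Frozen supernatants can all share one HPLC booking.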